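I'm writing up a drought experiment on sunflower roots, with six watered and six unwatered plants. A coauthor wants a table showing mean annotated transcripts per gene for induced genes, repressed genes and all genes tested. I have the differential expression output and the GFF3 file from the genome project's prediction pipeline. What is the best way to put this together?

Check whether the GFF3 has a ceiling on transcripts per gene before you fill in any means. Prediction pipelines may discard models beyond a set number, making the maximum a lower bound and tending to pull your averages together.

Count distinct transcripts for every gene in the file and view the frequency of each count. A thin tail with a few stragglers means you can use all genes. A cliff at a low or round value, especially a heavily populated one, suggests a cap. Another sunflower annotation could help you verify it.

If you find a cliff, give the table two columns: the percentage at the ceiling, and the mean among genes below it. Apply this to all three rows, including the tested background, and leave your differential expression results intact. Add a footnote that exclusion lowers the means and may not reduce bias.

For significance, use an expression-stratified permutation Wilcoxon test, first omitting ceiling genes and then including them as top-ranked ties. Tell readers if those ambiguous genes decide the outcome.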